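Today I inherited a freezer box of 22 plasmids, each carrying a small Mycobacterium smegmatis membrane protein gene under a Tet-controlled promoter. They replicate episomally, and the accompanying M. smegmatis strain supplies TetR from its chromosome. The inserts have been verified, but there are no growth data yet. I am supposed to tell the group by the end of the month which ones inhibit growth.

The natural first move is spotting with and without anhydrotetracycline. I'll do that, but residual repression could keep an inhibitor below its effective level, even with more inducer or less TetR. So I'll also electroporate all 22 into cells lacking TetR and compare colonies per microgram with empty vector. A repeatable drop of about a hundredfold or more counts, provided that the same DNA transforms uninduced TetR cells normally. A tenfold drop is unconvincing. Any gene reproducibly positive in either assay goes on my list.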